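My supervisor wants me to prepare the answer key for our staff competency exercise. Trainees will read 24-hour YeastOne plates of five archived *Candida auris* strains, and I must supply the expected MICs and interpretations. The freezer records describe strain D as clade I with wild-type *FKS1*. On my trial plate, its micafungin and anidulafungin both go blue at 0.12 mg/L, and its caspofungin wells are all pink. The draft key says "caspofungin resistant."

Strain D's solid pink caspofungin row sits beside two low echinocandin MICs and a wild-type gene. That combination suggests cells that are inhibited but still metabolizing the indicator. If I leave the key alone, I may reward trainees for reporting false resistance.

I need to see the well bottoms under a magnifying mirror. My expected answer will be the lowest caspofungin concentration showing around 50% less growth than the no-drug well, pink or not, marked as read by growth. An off-scale answer is justified only when that reduction never appears. For strains whose rows do change color, the first purple or blue well remains correct.

I'll also require color readings for anidulafungin and micafungin, with referral for *FKS1* testing when either is over 0.25 mg/L. Including a sequenced mutant would show trainees why pink alone settles nothing.

Before grading anyone on a subjective, off-label endpoint with little validation behind it, I'll have two blinded colleagues record both endpoints and run reference microdilution from the same suspension. The key will say it covers only *C. auris*.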